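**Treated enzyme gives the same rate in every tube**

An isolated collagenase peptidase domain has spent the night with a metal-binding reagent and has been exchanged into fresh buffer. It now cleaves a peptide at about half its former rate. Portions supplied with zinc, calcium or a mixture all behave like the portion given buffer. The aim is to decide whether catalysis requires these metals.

Reporting "no metal requirement" would mistake failed recovery for independence. First check which reagent was used. Overnight 1,10-phenanthroline costs the collagenase T peptidase domain roughly half its activity, and zinc, calcium or both will not restore it. Inactivation by EDTA can be reversed by the two metals together.

1. Hold fresh enzyme in 10 mM EDTA overnight at 4 °C, with a parallel mock.
2. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2.
3. Give each preparation no metal, 10 µM ZnCl₂, 10 mM CaCl₂, or both for 30 minutes at 4 °C.
4. Follow FALGPA cleavage at 345 nm and 25 °C in matching buffers.
5. Normalize to the mock given both metals, since an unsupplemented reference can double apparent recovery.

Expect little from single metals and around fourfold from the pair. Leftover activity is normal. For the lowest baseline, assay a stripped portion with 1 mM EDTA present instead of stripping again.

Laboratories do not all see this pattern, so verify it by taking both chelators through these steps.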